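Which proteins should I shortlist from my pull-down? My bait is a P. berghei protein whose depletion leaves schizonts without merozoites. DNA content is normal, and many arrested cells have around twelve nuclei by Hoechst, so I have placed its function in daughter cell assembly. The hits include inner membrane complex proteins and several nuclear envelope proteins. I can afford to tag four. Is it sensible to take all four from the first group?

Keep the nuclear candidates for now. Chromosomes segregate within an intact envelope, so twelve Hoechst foci could occupy as few as six nuclei that never completed their last division.

Score Giemsa nuclei and Hoechst foci separately in the same late cultures, using identical bins, and compare each with mature controls. If depleted schizonts often exceed ten foci but rarely exceed ten Giemsa nuclei, your shortlist should cover nuclear division too. This interpretation has had little validation, and Giemsa can blur neighbouring nuclei together, so image the envelope before dropping either group.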